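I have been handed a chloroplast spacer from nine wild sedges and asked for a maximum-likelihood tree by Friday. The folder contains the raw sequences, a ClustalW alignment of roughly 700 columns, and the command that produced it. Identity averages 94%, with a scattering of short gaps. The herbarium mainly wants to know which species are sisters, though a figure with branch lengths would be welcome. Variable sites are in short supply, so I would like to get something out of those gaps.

The essential step is to code gaps as missing for the sister relationships, unless a test that includes ClustalW persuades me otherwise.

An indel likelihood would be attractive if I knew the true columns. But ClustalW tends to collapse neighboring gaps, pairing unrelated bases as mismatches. The model takes each column as homologous, with at most one insertion, and so reconstructs a false history. At my level of similarity, that can consume its entire gain and put it a few percent behind. The tidy appearance tells me little, because these errors hardly move identity or gap content.

To check this for the sedges, I will do the following.

1. I will tabulate gap lengths. A column-independent model reads a three-base gap as three events, which can nearly cancel its benefit even with perfect columns. A tail of long gaps can make it lose outright, and both patterns hurt branch estimates.
2. I will simulate nine-taxon families of this length on known trees, keeping the true alignments.
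3. I will remove the gaps and rerun the saved ClustalW command, adjusting the simulation until the realigned identity and gap content resemble ours.
4. I will run both gap treatments on both versions and count correct topologies.
5. From the success rates, I will calculate 100 × (indel − missing) / max(indel, missing), bootstrapping over simulated trees for an interval.
6. I will decide from the realigned value, where a negative number favors missing data.

The figure needs its own decision. I will scale true and inferred trees to a mean branch length of one and compare their branch score distances. The indel model may remain roughly a tenth better there.

My expectations rest on limited simulations with one model and one aligner, and a small average edge will not tell me whether this particular tree is right.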